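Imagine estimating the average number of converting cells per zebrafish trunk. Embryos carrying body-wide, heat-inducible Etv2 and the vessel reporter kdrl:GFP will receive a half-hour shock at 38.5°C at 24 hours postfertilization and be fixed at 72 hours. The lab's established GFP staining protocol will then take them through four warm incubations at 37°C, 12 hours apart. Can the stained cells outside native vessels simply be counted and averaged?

Each count arises in two stages. First, Etv2 activates the reporter in some muscle cells of the living embryo. Second, staining reveals the GFP present at fixation.

The number of inductions matters in the first stage. In living embryos of this line, four heat shocks 12 hours apart remove the muscle response that one shock brings about. A count after that treatment would say nothing about how well a single pulse works.

Here, all four warm incubations belong to the second stage. Fixed cells cannot make Etv2 or change their fate, so the number of inductions is one, regardless of how repeated induction acts in a live fish.

The ordinary estimate follows. Let xᵢ be the number of stained cells outside native vessels in the same trunk region of embryo i, including cells that have lost their fiber shape. For n embryos, the mean is m = (x₁ + … + xₙ)/n. For independent embryos with sample standard deviation s, its standard error is s/√n.

Stain by the established protocol, count the cells and report the mean with its standard error.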